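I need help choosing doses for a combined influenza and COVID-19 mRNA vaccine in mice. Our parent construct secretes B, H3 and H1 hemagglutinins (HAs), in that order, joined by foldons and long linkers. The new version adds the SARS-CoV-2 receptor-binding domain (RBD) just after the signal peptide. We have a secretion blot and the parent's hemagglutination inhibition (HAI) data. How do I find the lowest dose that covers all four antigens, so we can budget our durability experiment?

Move the RBD to the C-terminus before you titrate anything. Your dose will be set by the weakest response, and an RBD ahead of B HA can depress B titers despite the foldons and linkers. H3 can suffer too, although its neighbors are unchanged. Titrating this version could inflate your budget or yield no acceptable dose.

Rebuild it as signal peptide, B, H3, H1, RBD, keeping a linker-flanked foldon at each junction. Expect broadly similar RBD-binding IgG from either end. Confirm full-length secretion again, remembering that a blot cannot establish immunogenicity.

Next, decide what loss of titer you can accept, and run a dose series alongside the parent and an equal-mass mixture of parent and RBD mRNAs. Measure RBD-binding IgG and HAI against all three strains. At each dose, calculate 2^d and its confidence interval for every strain, where d is the candidate's mean log2 titer minus the parent's.

Budget for the lowest dose that meets all four targets, using the mixture if fusion costs too much potency. The evidence on order is too narrow to supply a correction factor for your current version.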